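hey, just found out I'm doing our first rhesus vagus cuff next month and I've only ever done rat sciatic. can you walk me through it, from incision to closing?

Your nerve handling will transfer, but the carotid and cardiac reflexes are new, so rehearse on a cadaver and have an experienced primate surgeon scrub in. Your vet should run intubated anaesthesia, antibiotics and analgesia under the approved protocol, with atropine ready.

1. Position supine, with the neck slightly extended and head turned right. The left vagus usually causes less bradycardia.
2. Make a 3 to 4 cm incision along the medial border of sternocleidomastoid, below the larynx, and split platysma.
3. Retract that muscle laterally and open the carotid sheath. The vagus lies between and behind the carotid and internal jugular. In rhesus, the sympathetic trunk usually runs alongside and sometimes merges with it, so a cuff can catch both.
4. Bluntly free about 3 cm, preserving its vessels. Keep it moist, and avoid pinching or nearby cautery. Release traction if the heart slows. Trace and separate the trunk under magnification, suspecting fusion if you can't find it. If fused, delicately open the shared epineurium and part them, sparing the fascicles.
5. Tunnel the lead to the connector or generator site before cuffing.
6. Fit the cuff without compression, excluding the trunk. Have several sizes around 2 to 3 mm ready.
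7. Anchor a slack loop to fascia and check it with head turning.
8. Check impedance, then stimulate upwards from 0.1 mA (30 Hz, 100 µs, 30 seconds on and off), ideally under propofol with spontaneous breathing. Expect laryngeal contraction and, around 1 mA, slower breathing with little bradycardia. Tachycardia may mean sympathetic capture, so inspect, reseat and retest. Avoid lidocaine on the nerve, which blocks this test.
9. Irrigate, confirm haemostasis and close in layers with buried absorbable sutures, since monkeys pick.

Afterwards, watch swallowing and voice, treat neck swelling or stridor as an emergency, and allow two weeks before stimulating.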